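Two branches on a cut Arabidopsis stem can finish almost equal in length. You would never guess that one had held the other back for days, then stalled, for reasons unknown, and let it catch up. The final ratio makes fierce competition look mild.

Human red cells given to immunodeficient mice in blood rich in white cells also cover their tracks. Many leave the circulation within minutes, then counts recover, probably as trapped cells are released. In both systems, the ending conceals the beginning.

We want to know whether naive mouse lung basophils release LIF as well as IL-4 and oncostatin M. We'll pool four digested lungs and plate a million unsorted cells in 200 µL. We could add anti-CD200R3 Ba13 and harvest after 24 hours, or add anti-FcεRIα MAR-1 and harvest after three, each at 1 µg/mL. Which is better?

Waiting a day sounds like a way to accumulate signal, but it also gives an early gap time to close. Stimulated and control wells are our two branches. Their LIF levels can differ at three hours and match by 24, suggesting that none was released.

The antibody is a matter of experience alone. Ba13 can leave all three cytokines flat at either time, and we don't know why, whereas MAR-1 induces them without priming. So take MAR-1 and three hours, which also lowers background, and look for IL-4 above isotype. Other labs' findings are mixed, so on your first plate, try both antibodies at both times.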